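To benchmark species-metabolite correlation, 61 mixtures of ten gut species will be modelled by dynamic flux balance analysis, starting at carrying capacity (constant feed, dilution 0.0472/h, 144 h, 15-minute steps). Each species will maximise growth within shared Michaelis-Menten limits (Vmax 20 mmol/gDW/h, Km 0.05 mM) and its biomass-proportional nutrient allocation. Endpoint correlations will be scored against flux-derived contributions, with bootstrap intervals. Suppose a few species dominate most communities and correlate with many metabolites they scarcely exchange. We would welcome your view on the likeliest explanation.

The first thing to establish is what limits growth. At carrying capacity, a persisting species grows at about the dilution rate, 0.0472/h. With a rough yield of 0.03–0.1 gDW per mmol of sugar, that requires about 0.5–1.5 mmol/gDW/h.

A universal Vmax could in principle choose the winners, but 20 mmol/gDW/h is roughly 13–40 times that demand. At an illustrative 1 gDW/L, it would allow 5 mM to be consumed in one 15-minute step, while a feed containing 10 mM delivers only about 0.12 mM. Limiting nutrients are therefore drawn down, and supply and allocation set their uptake. Vmax could affect early transients and some fluxes of plentiful compounds, but it would probably have to fall by around tenfold to alter the competition substantially.

The duration also deserves a check. Your 144 h covers about 6.8 volume changes, leaving a nongrower at roughly 0.1% of its starting abundance, while a growth advantage of 0.01/h gives about fourfold enrichment. That is enough for dominance to emerge while closer competitors still reflect their starting proportions. Incomplete equilibration thus preserves variation to correlate, and doesn't invalidate a reference derived from the same simulations.

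The likeliest explanation is competition for shared nutrients, producing real but indirect correlations. Species whose networks make the most biomass from their allocation, or use substrates others cannot, become dominant. When one is more abundant, it leaves less for the others and changes their uptake, secretion and cross-feeding. Its abundance then tracks many metabolites that other species actually exchange. I would read this as a real limitation of correlation in your model, and use the flux records to identify which displaced or cross-fed species accounts for each link.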